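An insect anatomist would naturally assume that blue fluorescence marks resilin, an elastic protein known to glow blue. In the thick springs of jumping insects, however, the surrounding cuticle glows blue too. Counting blue regions tends to overestimate resilin, so it is mapped with a stain instead.

Physiologists likewise assume that dividing a calcium response by resting fluorescence cancels differences in the amount of indicator. Yet dim adrenal cells give misleadingly small ratios, probably because their own glow dominates the baseline. In both cases, the specimen supplies light that is booked to the target.

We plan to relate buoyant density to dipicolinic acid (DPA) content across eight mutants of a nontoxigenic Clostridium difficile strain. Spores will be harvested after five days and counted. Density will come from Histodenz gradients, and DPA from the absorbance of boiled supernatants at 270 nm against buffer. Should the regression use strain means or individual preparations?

Before choosing, ask what else feeds the DPA axis.

| Part | Insect | Adrenal cell | Spore extract |
|---|---|---|---|
| Target | Resilin | Indicator | DPA |
| Other source | Cuticle | Probably the cell itself | Other ultraviolet absorbers |
| Error | Excess resilin | Shrunken response | Excess DPA |

As with resilin, the background adds directly to the estimate. Light, DPA-poor spores could be plotted as DPA-rich, obscuring a real relationship under either analysis.

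Mutant spores with negligible DPA can give high A270 before any boiling, so a boiled reading that matches wild type does not demonstrate normal content. Make about three preparations per strain, and give each its own unboiled aliquot, held at 37°C while its partner boils for an hour. Record the A270 difference and confirm it by terbium fluorescence on both supernatants. If they disagree, trust terbium, provided that spiked DPA is recovered. Then regress on strain means of the confirmed values, showing individual preparations around them.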